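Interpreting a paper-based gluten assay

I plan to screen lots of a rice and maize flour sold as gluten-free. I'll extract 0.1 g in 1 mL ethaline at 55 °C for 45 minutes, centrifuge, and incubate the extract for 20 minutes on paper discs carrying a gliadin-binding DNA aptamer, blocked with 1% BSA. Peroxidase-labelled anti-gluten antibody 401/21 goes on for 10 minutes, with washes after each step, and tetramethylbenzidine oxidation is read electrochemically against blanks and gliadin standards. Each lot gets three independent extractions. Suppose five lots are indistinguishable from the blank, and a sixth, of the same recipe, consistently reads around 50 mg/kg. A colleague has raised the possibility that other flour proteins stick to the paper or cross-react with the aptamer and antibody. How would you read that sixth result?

Let's follow the gluten from flour to current. At 50 mg/kg, our 0.1 g holds 5 μg, giving at most about 5 μg/mL in the extract. Some may stay in the pellet, some may escape capture in the viscous ethaline, and some may wash off. Those losses lower the reading, so they can't create a positive, though they could make us underestimate it if the standards are handled differently.

Rice and maize proteins travel with it in great excess. Could they supply the signal? They would have to stay on blocked paper or the aptamer, survive washing, and then retain the anti-gluten antibody. We have a good test of that already, because five lots with the same recipe take the same route and read as blank. The sixth would need enough extra cross-reactivity to go from nothing to 50 mg/kg, which ordinary variation between lots is very unlikely to provide. The same comparison argues against flour peroxidases or electroactive compounds surviving the washes.

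Could we have caught one stray wheat particle? That is plausible in a single 0.1 g portion, but three independent extractions that agree point to contamination spread through the sampled flour.

So we read the sixth lot as contaminated with gluten, well above the 20 mg/kg gluten-free limit. If the 50 mg/kg is expressed as gliadin, it conventionally corresponds to about 100 mg/kg gluten. We should hold the lot and trace the source, using an accredited gluten ELISA if we need a formal figure.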